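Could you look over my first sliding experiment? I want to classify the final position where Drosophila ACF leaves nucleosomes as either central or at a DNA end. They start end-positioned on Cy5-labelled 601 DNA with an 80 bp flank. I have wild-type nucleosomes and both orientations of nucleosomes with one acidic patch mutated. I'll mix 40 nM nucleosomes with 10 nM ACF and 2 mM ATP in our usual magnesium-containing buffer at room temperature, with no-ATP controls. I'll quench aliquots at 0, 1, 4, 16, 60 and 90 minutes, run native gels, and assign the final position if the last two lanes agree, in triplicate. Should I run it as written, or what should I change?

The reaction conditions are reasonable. The stopping rule, however, assumes that a band unchanged between 60 and 90 minutes has finished moving. A process taking many hours would also pass that test. Could there be one here? With one ACF per four nucleosomes, most substrate is waiting for enzyme at any moment. Mutating one acidic patch should also weaken sliding in one direction, so one orientation may continue through the centre toward the far end. Because ACF slows as the DNA ahead shortens, it could reach the centre quickly and leave it slowly.

The length of that delay cannot be calculated from your conditions. It is an empirical feature of these reactions, only roughly characterised, that endward movement with limiting ACF can take overnight to days, while excess enzyme reveals it within an ordinary time course.

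Change the design, because you risk scoring a central intermediate as final. Add samples at about 4, 17, 48 and 90 hours, keeping the no-ATP controls throughout, and run 100 nM ACF alongside. Assign a position only when widely spaced late samples agree with that reaction.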